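Can waiting make a real effect disappear? I've been reading that bone-cell gels mineralized in culture can lose their mineral within weeks of implantation in mice, unless given a bone-inducing protein. Possibly their stored growth factors work only briefly.

Likewise, yeast silencing blocks an introduced polymerase well at first but poorly after long induction, perhaps because rare openings add up. In both, a late observer underestimates what was there, since the experiment never stood still.

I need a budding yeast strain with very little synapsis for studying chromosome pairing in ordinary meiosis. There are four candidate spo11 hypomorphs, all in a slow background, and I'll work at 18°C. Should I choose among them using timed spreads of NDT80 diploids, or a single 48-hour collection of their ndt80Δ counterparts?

That collection would be my late scan, with poor synapsis as the vanishing signal. Arrested cells probably keep acquiring Spo11 breaks, and some severe mutants come to show synaptonemal complex in most nuclei, while others scarcely improve. I could discard my best candidate and select one that merely resists rescue.

I'll use the NDT80 diploids. Simply sampling very early won't do, because nuclei need time to reach the right stage. I'll find each strain's prophase peak, starting my search near 30 hours, and score Zip1 in 100 or more Red1-positive nuclei. Then I'll take the allele with the least synapsis, provided it stays lowest at the flanking times.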